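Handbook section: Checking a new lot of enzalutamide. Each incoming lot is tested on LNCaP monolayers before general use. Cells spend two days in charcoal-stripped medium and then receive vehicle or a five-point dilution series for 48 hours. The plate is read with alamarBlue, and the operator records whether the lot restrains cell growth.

1. Judge growth by DNA or counts in matched wells, because enzalutamide can raise fluorescence dose-dependently without adding cells.
2. Do not reject a lot for reading above vehicle, even with clean cell-free blanks. Blanks cannot reveal increased dye reduction per cell.
3. Subtract background, normalise to stripped-serum vehicle, and divide relative fluorescence by relative DNA. Ratios consistently above one show that the dye overstates cell number.
4. Establish this ratio with a trusted lot, because the enzalutamide evidence comes from one line in one laboratory.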